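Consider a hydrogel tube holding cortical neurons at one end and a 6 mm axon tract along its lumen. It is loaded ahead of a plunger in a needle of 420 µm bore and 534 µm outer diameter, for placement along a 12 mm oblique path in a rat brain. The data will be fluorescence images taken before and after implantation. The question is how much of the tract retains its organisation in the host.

A quick reading would blame any shortened tract on degeneration, although it may have been shortened before leaving the needle. The final image sums changes from descent, release, time in the host, and histology. Each must be controlled.

During descent, tissue ahead of an open bore can move aside or enter it. Whatever enters pushes on the graft, whose far end is blocked by the plunger, so the soft contents compact. A graft seated flush is still caught between the two. Gentle release comes too late to help. It follows that the bore must be closed in transit and opened at depth.

The closure should be slim, so use polyurethane tubing of 559 µm inner and 686 µm outer diameter. It must be reachable and movable, so cut about 20 mm and leave bare shaft above. Close it with an electric bag sealer and trim the seal to 0.5 mm. It must vent and tear, so slit the seal three times along the tubing's axis. Tune it in a gel phantom until it withstands insertion but yields to gentle pulling. Track area rises by (686/534)² − 1, or about 65%.

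Load the graft deep end toward the tip, add the sterile sheath, open the dura, lower completely, and immobilise the needle. Draw the sheath upward with forceps to rupture it. To avoid pushing the graft during release, anchor the plunger on its own arm and retract needle and sheath.

To remove time as a cause, euthanise a few animals at once. To avoid sectioning damage, keep the whole trajectory in slabs about 2 mm thick, immunolabel for about a week per antibody step, clear, and image by confocal or multiphoton microscopy. Compare with the starting images for separate cell body and axon zones and axons spanning the lumen, since the shell can survive while its contents collapse.

This reasoning has only modest, qualitative support, so repeat the check for other sizes or materials. Later losses remain possible, and perhaps half of grafts will lack full-length axons by one month.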